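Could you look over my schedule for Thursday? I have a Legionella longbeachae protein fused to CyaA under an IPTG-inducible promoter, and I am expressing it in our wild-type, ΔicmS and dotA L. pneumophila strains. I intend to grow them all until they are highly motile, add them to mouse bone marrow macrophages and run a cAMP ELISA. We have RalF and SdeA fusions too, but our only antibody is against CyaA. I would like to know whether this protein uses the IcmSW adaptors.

Thursday's result could label your protein adaptor-dependent when it is not. By the time the cultures are highly motile, the ΔicmS strain is breaking down DotL, the secretion system's coupling protein, and exports even independent cargo poorly. An equally old wild type has no such handicap.

You need not wait for motility, since Dot/Icm is functional in growing bacteria. Give IPTG early in exponential growth and take the cells roughly 2.5 hours later, in late exponential phase. Treat that duration as a starting point, and begin sooner if it would carry you onto the plateau.

Without a DotL antibody, let RalF locate the window. Try several harvest points along your own growth curve, and choose a late exponential one at which mutant and wild type deliver RalF equally well. Use your CyaA antibody to confirm similar expression.

Then wash the bacteria, spin equal numbers onto the macrophages and read cAMP after an hour. Subtract the dotA value from both other readings and divide mutant by wild type. A low ratio for your protein supports dependence provided that RalF is close to one and SdeA is well below it.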